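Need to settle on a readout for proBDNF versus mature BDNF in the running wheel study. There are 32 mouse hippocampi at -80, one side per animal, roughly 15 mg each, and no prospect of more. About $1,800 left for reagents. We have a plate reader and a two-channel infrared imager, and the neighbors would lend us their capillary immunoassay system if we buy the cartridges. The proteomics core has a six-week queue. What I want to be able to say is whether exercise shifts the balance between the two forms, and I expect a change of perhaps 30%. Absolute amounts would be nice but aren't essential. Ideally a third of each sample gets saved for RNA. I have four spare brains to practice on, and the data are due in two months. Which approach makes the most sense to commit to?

Commit to infrared Westerns, which separate proBDNF (about 32 kDa) from mature BDNF (14 kDa) for a within-lane ratio. ELISAs risk cross-reactivity, and the proteomics queue is too tight.

1. Powder each hippocampus frozen, reserve a third for RNA, and sonicate the rest in 100 µl RIPA with inhibitors.
2. Spend two weeks on the spares, testing a knockout-validated mature-domain antibody against both recombinant forms. Confirm faint proBDNF with a prodomain antibody.
3. Run 40 to 50 µg on 4-12% MES gels and transfer to 0.2 µm low-fluorescence PVDF.
4. Proceed if signals are linear and replicates agree within about 15%, running duplicates with groups balanced across gels.

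If proBDNF is too faint, pilot the capillary system, holding half your budget for that. Failing both, report mature BDNF alone.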